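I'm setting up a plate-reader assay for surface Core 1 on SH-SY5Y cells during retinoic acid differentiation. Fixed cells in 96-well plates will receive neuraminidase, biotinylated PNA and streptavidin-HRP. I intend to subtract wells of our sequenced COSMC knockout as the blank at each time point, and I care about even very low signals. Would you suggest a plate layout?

Fill the blank wells with a verified SH-SY5Y C1GALT1 knockout, which has no Core 1 synthase. COSMC knockouts of this line keep weak PNA staining, probably genuine Core 1, so your proposed subtraction risks removing signal you want. The presumed pseudogene COSMC2 sustains such staining in HEK293 and is the likely source in SH-SY5Y.

At each time point, plate replicate wells of all three genotypes, treat them identically and normalize for cell number. Label the COSMC wells "strongly reduced," and subtract only the C1GALT1 wells.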